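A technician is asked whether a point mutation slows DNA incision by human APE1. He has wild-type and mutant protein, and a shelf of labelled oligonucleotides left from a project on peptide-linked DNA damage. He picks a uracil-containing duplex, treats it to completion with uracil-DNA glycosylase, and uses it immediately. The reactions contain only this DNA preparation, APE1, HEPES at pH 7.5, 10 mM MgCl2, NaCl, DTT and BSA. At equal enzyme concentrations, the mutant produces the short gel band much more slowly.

Question 1. Most people would first keep this buffer and titrate each enzyme. Is that sound here?

Yes. The glycosylase leaves an ordinary abasic site, and no peptide was added to modify it. Standard buffer suits that substrate, so the slower cutting can be attributed to the mutant protein.

Question 2. When would the same approach mislead him?

It would mislead if the site carried a peptide-thiazolidine. That adduct is barely cut at pH 7.5 with 10 mM magnesium, even by micromolar enzyme. It calls for pH 6.8, 0.1 mM magnesium, about 20 nM APE1, longer incubations and a 3′ label to confirm that the product retains the adduct. His DNA has no adduct, so he needs none of this.

Question 3. How should he finish the measurement?

He should start near 0.1 nM enzyme, raise the mutant concentration as needed, and sample over ten minutes with an enzyme-free control. He then plots the fraction cut against time and compares initial rates per amount of enzyme, reporting them for the standard buffer.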